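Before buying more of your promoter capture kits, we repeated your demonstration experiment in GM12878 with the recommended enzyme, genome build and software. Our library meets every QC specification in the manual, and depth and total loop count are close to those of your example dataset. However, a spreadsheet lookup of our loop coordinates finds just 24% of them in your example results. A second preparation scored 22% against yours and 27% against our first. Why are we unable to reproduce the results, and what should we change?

The most likely explanation is that the comparison is too strict. Your two preparations match each other (27%) about as well as they match ours (22 to 24%), which argues against a systematic difference from our experiment. A spreadsheet lookup requires identical coordinates, but libraries sample contacts so sparsely that the same loop is often called several restriction fragments away. Many loops also sit near the significance threshold and pass in only one dataset. Even good replicates often share under half their exact calls, depending heavily on the caller.

Please keep the bench protocol as it is for now and try these steps on your existing data:

1. Allow some positional tolerance. Require the same bait, but let the other end differ by about 20 kb to start. The best tolerance and the gain vary between datasets, so check the distances to the nearest same-bait call between your preparations and adjust. You can use bedtools pairtopair for the matching, which also handles reversed anchor order. Alternatively, call all three datasets in 5 kb bins, allowing nearby bins to match. A large rise in overlap points to positional variation. Report both exact and tolerant overlap, bearing in mind that 20 kb is too coarse to pinpoint individual enhancers.

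2. Relax the threshold in the comparison dataset. With CHiCAGO, for example, take loops scoring at least 5 in one library and ask how many score at least 3 in the other. The strongest 10% of loops should also reproduce much better than the full list.

3. Compare the underlying signal. Downsample to equal unique, on-target pairs, correlate counts within distance bands, and overlay the profiles of a few well-covered promoters. Similar profiles with different calls mean that the experiment has reproduced.

If all three datasets then agree similarly well, there is nothing to fix. If your preparations agree with each other but less well with ours, check the bait and fragment files and software version, followed by cell culture and fixation conditions. If even strong loops disagree between your preparations after allowing for position, send us the QC reports, loop files and counts per bait before ordering, so we can look for low complexity or uneven capture.

For your own study, plan on at least two biological replicates per condition, preferably three, and test differences using read counts.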